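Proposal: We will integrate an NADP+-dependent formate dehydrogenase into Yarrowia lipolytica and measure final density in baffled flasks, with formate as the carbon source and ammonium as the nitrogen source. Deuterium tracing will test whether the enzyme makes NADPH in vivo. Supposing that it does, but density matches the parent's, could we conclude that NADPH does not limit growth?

Review: The inference assumes that the intervention does only its intended job. When relieving a shortage also causes harm, an unchanged outcome can conceal both.

Here formate impedes respiration and generates reactive oxygen species (ROS), which additional NADPH may increase. Tracing would miss that damage, so you might dismiss a real limitation.

An NADPH-supplying enzyme can cause enough oxidative stress to erase its own growth advantage. Findings differ among laboratories, so test your strain before concluding anything. Grow three or more clones of each strain with 10 mg/L butylated hydroxytoluene or solvent alone, and measure ROS with dichlorofluorescin diacetate. Masking requires that the scavenger help the engineered strain proportionally more and lift it above the treated parent. If ROS remain high, the question stays open. If they were never elevated, or fall without better growth, turn to enzyme flux, ATP supply or assimilation.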